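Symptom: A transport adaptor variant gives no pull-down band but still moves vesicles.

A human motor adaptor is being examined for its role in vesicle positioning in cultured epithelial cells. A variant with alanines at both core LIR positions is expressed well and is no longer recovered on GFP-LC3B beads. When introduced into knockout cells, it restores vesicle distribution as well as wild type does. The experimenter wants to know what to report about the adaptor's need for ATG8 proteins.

Likely cause: The variant may still attach to other ATG8 family members. Two substitutions can remove LC3B binding while leaving enough other interactions for full function, possibly through contacts beside the core. The rescue does not yet show ATG8 independence.

Remedy: The first two steps matter most.

1. Add a short deletion to the comparison. Number the aromatic residue 0 and remove about −1 to +8. Refine this using an alignment and a bound-peptide model, preserving targeting signals. If the motif is inside a folded domain, manipulate the ATG8s instead.

2. Challenge wild type and both variants with the entire family. Co-express each, FLAG-tagged and free of GFP, with GFP alone or GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 or GABARAPL2.

3. Isolate the baits on anti-GFP beads. Blot starting and bound material for FLAG, GFP and endogenous p62. A missing adaptor band is uninformative if that ATG8 also fails to recover p62.

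4. Run wild type against LC3B F52A/L53A. A drop points to a LIR-type contact.

5. Divide bound adaptor by its input and then by bound bait, setting wild type to 1 for each paralog. Require a large, repeatable decrease for every paralog the adaptor normally binds, without changes in expression, distribution or degradation. Persistent binding calls for different endpoints or a search for another motif.

6. Repeat the positioning assay with both variants. If the partial binder rescues and the nonbinder fails, ATG8 dependence is likely.

7. Exclude collateral damage by confirming that the deletion still binds its motor. Also deplete several paralogs one at a time. A relevant depletion should impair cells carrying wild type more than those carrying the deletion.

Limits: This deletion window derives from one transcription factor and may not suit an adaptor. Many LIRs are fully disabled by two alanines, so keep the original variant if it passes step 5.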